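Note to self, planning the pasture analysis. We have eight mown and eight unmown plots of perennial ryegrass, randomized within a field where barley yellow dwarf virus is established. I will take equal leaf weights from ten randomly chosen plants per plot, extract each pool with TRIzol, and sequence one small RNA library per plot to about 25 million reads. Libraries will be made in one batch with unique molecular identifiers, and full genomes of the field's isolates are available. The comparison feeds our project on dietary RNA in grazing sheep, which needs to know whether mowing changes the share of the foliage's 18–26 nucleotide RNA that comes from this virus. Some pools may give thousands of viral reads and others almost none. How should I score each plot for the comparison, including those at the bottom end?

Let's start with what a sheep would swallow. It takes in infected and uninfected leaves together, along with all their small RNA, and our equal weights from random plants approximate that mixture. The natural score is therefore viral molecules as a fraction of all molecules of 18 to 26 nucleotides.

Could a nearly empty pool be a failed measurement? If we assume even five million usable molecules remain after deduplication, zero viral counts puts the share below about 0.6 per million with 95% confidence. That is an informative result for that pool. Divergent viral sequences are unlikely to be escaping alignment, since we have the field's own genomes. Ten plants may miss patchy infection, but that adds noise between plots, which our replication captures.

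Should we adjust for infection instead? Mowing might change aphid visits, the number of infected plants or how vigorously regrowth dices viral RNA. We would need to separate those to explain a mechanism, but each is a real route to changing the diet. Dropping low plots or dividing by viral load would remove part of the effect we want. Likewise, if mowing changes the plant's own small RNA, the resulting shift in share belongs in our answer.

During library preparation, ligases will favor some molecules over others, and the identifiers correct only amplification. With one batch and one protocol, that mainly limits the absolute percentage and gives us little reason to distrust the comparison. A few reads might also stray from rich libraries into poor ones, but they would barely move an arithmetic mean dominated by plots with thousands. They would matter much more on a log scale.

So we score every plot as deduplicated viral molecules per million total deduplicated 18 to 26 nucleotide molecules, keeping low values as measured and zeros as zeros. We compare the untransformed means, eight plots against eight, with a permutation test and a confidence interval for the difference. I am confident in that scoring, though patchy infection may leave the interval wide.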